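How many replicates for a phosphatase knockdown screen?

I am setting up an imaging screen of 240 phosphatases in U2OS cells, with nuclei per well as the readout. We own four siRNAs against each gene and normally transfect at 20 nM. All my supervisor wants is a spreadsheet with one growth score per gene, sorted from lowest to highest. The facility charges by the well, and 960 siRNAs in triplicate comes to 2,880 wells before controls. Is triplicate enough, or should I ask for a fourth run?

You need only one score per gene, yet you are paying to measure every sequence individually. Four siRNAs sharing a well can give a score at least as reproducible as the mean of four separate wells. The likely reason is that all four attack the intended transcript while their individual side effects are diluted.

A fourth run would miss your main error, which is bias specific to each sequence. An siRNA usually agrees well with its own repeat and poorly with another siRNA against the same gene. Here is what I would do instead.

1. Mix each gene's four siRNAs equally, keeping the total at your usual 20 nM.
2. Screen these pools in two independent runs, which takes 480 wells plus controls. The second run provides quality control, and a third adds little if they agree.
3. Transform every count to y = log2(count + 1).
4. On each plate, find the median of y across library wells and the median absolute deviation (MAD). Compute z = (y − median)/(1.4826 × MAD). This relies on most genes having little effect.
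5. Average each gene's two z values and sort your spreadsheet.
6. Put leftover money into different sequences, working down from the best candidates. Give these their own wells, since validation, like seed analysis, requires reading each sequence individually. A pool that scores twice can still be off target.

Support for pooling is narrow, results differ between labs, and it concerns agreement between libraries rather than true hits. It also does not show that pools match medians or seed-corrected scores of singles. To check it in U2OS, run some genes in both formats with equal replication, and correlate each set of scores with the average of independent siRNAs from another supplier. Expect low correlations, and bootstrap over genes to judge the gap. Switch to singles only if they are clearly ahead.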